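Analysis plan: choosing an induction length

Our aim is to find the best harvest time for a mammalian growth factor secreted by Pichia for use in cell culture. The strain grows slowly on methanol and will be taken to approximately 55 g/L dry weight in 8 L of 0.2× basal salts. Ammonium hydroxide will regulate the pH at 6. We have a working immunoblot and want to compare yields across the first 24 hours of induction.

Add 40 g ammonium chloride to the 8 L batch, giving 5 g/L, before setting the pH or inoculating. Do this even though the base itself supplies nitrogen. The diluted medium contains little phosphoric acid to neutralize, so it takes up only about a fifth of the usual 350 mM ammonium, and later dosing follows pH alone. Unsupplemented cultures can undergo sudden, complete proteolysis of the product, leaving nothing to rescue by the next day's check.

Collect supernatant and determine ammonium at three-hour intervals through glycerol feeding and induction. Supplement again before a falling reserve runs out. Blot under reducing conditions so that disulfide-linked fragments are not counted as whole growth factor, and choose the time with the most full-length protein. Interpret the loss of an earlier band as degradation. If that happens while ammonium is abundant, test earlier harvests and a lower biomass.

This amount is a starting point drawn from a narrow set of proteins, without controlled confirmation. Check its adequacy by plotting intact yield and ammonium together.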